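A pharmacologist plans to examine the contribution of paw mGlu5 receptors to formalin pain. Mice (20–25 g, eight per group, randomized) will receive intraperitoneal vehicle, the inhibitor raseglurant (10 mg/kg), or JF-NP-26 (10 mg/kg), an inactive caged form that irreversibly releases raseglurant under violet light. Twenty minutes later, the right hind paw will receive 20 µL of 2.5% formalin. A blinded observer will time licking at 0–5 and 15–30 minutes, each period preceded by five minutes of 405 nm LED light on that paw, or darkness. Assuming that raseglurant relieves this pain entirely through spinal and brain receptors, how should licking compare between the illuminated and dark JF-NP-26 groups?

Photochemical uncaging was developed largely in cells and tissue slices, where light penetrates easily and escaping product is diluted into a large bath. A mouse paw is thin enough for violet light to reach superficial nerve endings, but its bath is a circulation that leads to the spinal cord and brain. Because uncaging is irreversible, raseglurant released in the paw could act centrally. The question is whether the body dilutes it enough.

A hind paw weighs roughly 0.1–0.15 g, about half a percent of the mouse, and would hold a similar share of evenly distributed compound. Blood flow adds to this. At a rough 0.02–0.1 mL per minute, allowing for inflammation, ten minutes of illumination exposes 0.2–1 mL of blood. For a lipophilic compound with a distribution volume at least comparable to body volume, that contains a few percent of the dose at most. The cage also accounts for roughly half the molecule's mass. Even complete conversion would therefore release only around 0.1–0.2 mg/kg of raseglurant, against the 10 mg/kg reference dose. Actual release should be considerably lower, because haemoglobin absorbs strongly at 405 nm and skin scatters the light. Central analgesia would require the drug to work at around a hundredth of the reference dose or less, which is unlikely.

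Violet light could also alter licking through warming or irritation. This should be small at non-heating intensities with matched handling, and illuminated vehicle animals would reveal it.

Under the stated assumption, the illuminated and dark JF-NP-26 groups should lick for about the same time in both the 0–5 and 15–30 minute periods, and both should resemble vehicle. Systemic raseglurant should reduce licking. Drug released in the paw has no relevant local target, and too little should reach the central nervous system to matter.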